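Digesting plasma with the protease Alcalase is meant to cut its proteins into peptides. Small solutes in the plasma, possibly salts, hold back the measured cleavage even in dilute runs. Dialysing them away gives more cleavage from the same protein.

An enzyme assay for oxidised glutathione likewise reads low after dichloromethane extraction, probably because dissolved solvent inhibits the enzyme. Octanol, which barely enters water, preserves the signal. In both cases, something accompanying the target limits the response.

Exercise.

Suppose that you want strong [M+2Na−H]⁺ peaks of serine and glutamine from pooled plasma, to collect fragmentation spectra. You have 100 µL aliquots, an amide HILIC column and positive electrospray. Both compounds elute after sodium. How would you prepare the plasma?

Solution. Electrospray is the vulnerable step here, and sodium the interfering companion. Unlike those inhibitors, it also builds the product, so preserving it seems sensible, but may cost signal.

Limited evidence shows that removing over 90% can enlarge these adducts for polar amino acids eluting after sodium, probably because suppression matters more than supply. Only the earliest, least polar ones decline.

Precipitate with 300 µL of cold acetonitrile. Pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger. Elute with 500 µL each of methanol and 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Combine with the flow-through, dry, and redissolve in 100 µL of 90% acetonitrile. Compare areas against matched, precipitated-only extracts.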